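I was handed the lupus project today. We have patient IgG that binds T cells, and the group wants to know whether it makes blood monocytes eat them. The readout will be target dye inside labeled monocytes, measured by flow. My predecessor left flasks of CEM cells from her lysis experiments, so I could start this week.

Lysis never required those cells to fit inside anything, though. CEM cells are bigger than monocytes, probably too big to swallow, so active IgG could look inert. I'll make smaller primary CD4+ T cells my targets.

I'll coat 30,000 for 30 minutes at 37°C and add 90,000 monocytes for three hours. Then I'll score the percentage of monocytes with target dye but no surface CD3, subtracting the irrelevant-IgG value.

I'm borrowing from HIV work, where labs' findings vary, so I need a direct CEM comparison to see whether it holds here.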